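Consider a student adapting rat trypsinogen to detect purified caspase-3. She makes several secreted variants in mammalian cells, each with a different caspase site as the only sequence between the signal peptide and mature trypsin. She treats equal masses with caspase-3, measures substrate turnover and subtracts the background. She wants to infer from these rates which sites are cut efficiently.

Only activatable, correctly cut molecules contribute, so rate per milligram equals k × f × c. Here k is fully active trypsin's specific activity, f the activatable fraction, and c the fraction of those cut. Deleting the acidic propeptide may reduce f through folding or c through site presentation. The mechanism is unsettled, but rates can fall severalfold with the site unchanged.

She should therefore restore the entire propeptide upstream of each site and assay without enterokinase. Because evidence is limited, she should compare both versions' yields and specific activities before rejecting any site.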